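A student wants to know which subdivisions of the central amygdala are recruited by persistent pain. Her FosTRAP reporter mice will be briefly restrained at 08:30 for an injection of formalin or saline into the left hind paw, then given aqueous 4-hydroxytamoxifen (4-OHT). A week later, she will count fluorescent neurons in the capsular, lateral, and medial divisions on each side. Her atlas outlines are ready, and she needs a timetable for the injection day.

A neuron can become labeled when its activity-induced CreER overlaps with available 4-OHT. For a dosing delay t, let B be background labeling, H(t) the addition from handling and puncture, and P(t) the addition from formalin. Ignoring overlap between populations gives these approximations:

Saline(t) = B + H(t)

Formalin(t) = B + H(t) + P(t)

The share attributable to formalin is therefore P/(B + H + P). Dosing at the one-hour Fos peak aims for a large total but ignores H. Subtracting saline estimates P without revealing which cells belong to it.

The two additions fade at different rates. H arises from a brief event, remains appreciable at two hours, and is small by about five. P persists because formalin sustains amygdala activity. She should thus give 4-OHT at 13:30, accepting that purely acute responders may be missed.

Evidence for the exact delay is thin. She can check it by measuring B with 4-OHT alone and running both treatments at two and five hours. The right choice has Saline(t) close to B and Formalin(t) well above both, regardless of which delay gives the largest count.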